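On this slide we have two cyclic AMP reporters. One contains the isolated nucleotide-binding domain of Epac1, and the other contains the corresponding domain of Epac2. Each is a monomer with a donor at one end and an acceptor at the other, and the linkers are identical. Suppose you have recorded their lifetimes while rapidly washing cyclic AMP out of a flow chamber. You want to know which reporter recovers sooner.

When would a borrowed design worry us? It would if subunits had to work together, as in CaMKII, where neighbours phosphorylate one another to stay active. Tags might spoil assembly in just one isoform and shorten its signal. Here, though, each reporter responds through a shape change within a single chain, so that concern does not apply. Go ahead and fit each recovery with an exponential plus a baseline. Keep temperature and flow matched, make sure the wash is faster than the recovery, and compare time constants across independent runs.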